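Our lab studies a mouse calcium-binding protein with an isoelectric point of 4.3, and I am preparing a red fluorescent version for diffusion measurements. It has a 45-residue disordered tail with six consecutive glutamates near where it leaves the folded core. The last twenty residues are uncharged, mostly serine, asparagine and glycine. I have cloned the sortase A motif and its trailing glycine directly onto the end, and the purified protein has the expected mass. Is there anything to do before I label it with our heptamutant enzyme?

You only need a routine pilot with the protein you already have. Acidic residues are a reason to add a spacer when they cluster immediately ahead of the motif, within about five positions, where they can slow ligation despite a flexible tail. Your glutamates lie at the other end of the tail, and twenty uncharged residues precede the motif. The low overall isoelectric point does not change that local picture, and the folded core is well out of the way, so there is no reason to reclone.

Mix a small reaction at room temperature using your red dye peptide at the excess you plan to use later. Collect intact mass spectra at half-hour intervals over four hours. After deconvolution, conversion is the labeled area over the combined labeled, unreacted and hydrolyzed areas, with solvent adducts credited to their parent peaks.

Scale up and stop at the point where labeling no longer increases. Remove the enzyme and free dye, then verify that calcium binding matches an unmodified control before measuring diffusion.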